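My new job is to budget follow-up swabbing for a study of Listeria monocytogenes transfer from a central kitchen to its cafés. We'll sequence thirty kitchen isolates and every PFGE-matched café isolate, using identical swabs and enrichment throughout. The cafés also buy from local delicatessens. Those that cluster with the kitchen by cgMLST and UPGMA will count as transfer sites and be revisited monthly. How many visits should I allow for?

Uneven recovery methods would be most people's concern, but ours are the same everywhere.

My total, however, depends on treating a near match as proof of a route, when there are several routes. Separate sources can hold branches of one lineage, and because mutations accumulate unevenly, the nearest match needn't be on the same branch.

A delicatessen's strain could be fewer alleles from the kitchen isolates than some of them are from each other. UPGMA or a cutoff could count it as transfer, inflating both our estimate and my budget.

I'll count cafés by clade, then. That means summary calls combining both allele-calling methods, a neighbor-joining tree, and an outgroup sharing the sequence type but not the pattern. I'll add PFGE matches from unconnected premises, which should land outside the kitchen clade. Every café isolate inside it needs confirmation by whole-genome MLST and a check against delivery records, even at two or three alleles. I'll cost that analysis now, and allow twelve visits a year for each confirmed café.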